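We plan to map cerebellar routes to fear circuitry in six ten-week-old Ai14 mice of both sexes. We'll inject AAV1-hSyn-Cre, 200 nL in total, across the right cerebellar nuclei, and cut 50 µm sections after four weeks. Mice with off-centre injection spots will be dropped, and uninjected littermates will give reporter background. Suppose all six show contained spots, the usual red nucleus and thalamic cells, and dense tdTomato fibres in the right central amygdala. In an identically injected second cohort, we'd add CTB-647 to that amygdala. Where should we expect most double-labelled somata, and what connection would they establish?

The side of the labelling is our best clue. Ascending output from the right cerebellar nuclei mostly crosses, so the familiar red nucleus and thalamic cells should lie on the left. Thalamic projections to the amygdala stay largely on their own side, making a thalamic relay a poor explanation for dense fibres on the right. Midbrain dopamine cells could contribute, but face a similar difficulty. Direct axons from the injected nuclei would also be red, although a dense, uncrossed projection to central amygdala fits their anatomy poorly.

The right parabrachial nucleus fits much better. Its lateral division projects heavily to the central amygdala on the same side, and it wraps around the superior cerebellar peduncle just in front of our injection. It can receive cerebellar nuclear input, so transsynaptic delivery of Cre is possible.

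However, parabrachial cells have ways of acquiring Cre that distant thalamic cells lack. AAV1 also travels retrogradely, and the parabrachial region sends axons to the cerebellum. It is also close enough for a little of our 200 nL to reach it directly. Ai14 needs very little Cre to switch on permanently, so a compact injection spot cannot exclude a thin fringe of infection. Correct thalamic labelling shows that transfer worked there without establishing how any pontine cell turned red. Uninjected littermates exclude spontaneous recombination, but have no virus to spread or travel backwards, and an identically injected second cohort inherits the same ambiguity.

We should expect most double-labelled somata in the right lateral parabrachial nucleus, and that location seems considerably likelier than any alternative. With a confined CTB deposit, they would establish that these parabrachial neurons project to the right central amygdala and have at some point contained Cre. They would not establish that the cerebellar nuclei synapse on them. Because retrograde uptake and local spread remain serious risks, we would report a parabrachial projection to the amygdala and leave its cerebellar input unproven.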